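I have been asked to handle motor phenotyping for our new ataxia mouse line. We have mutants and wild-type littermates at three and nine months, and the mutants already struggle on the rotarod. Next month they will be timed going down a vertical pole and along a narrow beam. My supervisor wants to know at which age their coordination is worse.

My instinct is to treat extra seconds as extra disability, but would a clumsy mouse necessarily take longer? It might slide, brake badly or hurry off the height. Those explanations are untested, yet the reversal has precedent in Huntington's models. Despite rotarod deficits, BACHD mice can beat controls on pole and beam from 2 to 12 months, and young N171-82Q mice can descend sooner too.

That pattern comes from one laboratory, and findings elsewhere are mixed, so I cannot borrow a direction for our line. I need to pilot each task at each age on our equipment and keep my tests two-sided.

Above all, I need errors recorded beside every time. I will film the trials, count slides, falls and foot slips, and separate starting latency and turning from total time. Then I will reanalyze controlled descents alone, noting how many trials each genotype loses.

If the younger mutants are quick but slip often, I must not call them spared. I will judge severity mainly from errors and the rotarod.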